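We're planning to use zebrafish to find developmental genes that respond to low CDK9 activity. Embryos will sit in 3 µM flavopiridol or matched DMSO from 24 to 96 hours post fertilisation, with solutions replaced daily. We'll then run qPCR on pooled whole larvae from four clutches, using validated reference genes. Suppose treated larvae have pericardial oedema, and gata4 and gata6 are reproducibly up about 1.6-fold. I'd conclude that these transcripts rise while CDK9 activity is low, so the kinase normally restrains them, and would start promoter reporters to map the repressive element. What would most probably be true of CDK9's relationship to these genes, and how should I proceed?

CDK9 releases paused RNA polymerase II into elongation, so lowering its activity should usually reduce transcription. A rise therefore needs explaining. Four clutches make chance less worrying, and matched DMSO covers the solvent, but after three days you are comparing oedematous, probably delayed larvae with healthy ones. Both genes are expressed in heart and digestive organs, so altered tissue proportions or a cardiac stress response could give 1.6-fold. Reference genes can also look stable while falling together under a transcription inhibitor.

I also wonder whether CDK9 activity at these genes would really be low at harvest. Inhibiting it releases more kinase from the inactive 7SK complex, and under sustained, partial inhibition some genes can rebound above baseline. Daily replacement maintains the bath concentration but does not prevent that compensation. Flavopiridol inhibits cell cycle CDKs too, so drug exposure and specific CDK9 loss could move these transcripts in opposite directions.

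Promoter reporters would not separate these explanations, because a stress-responsive or rebounding promoter would look just like one relieved of repression.

My expectation is that CDK9 supports transcription of gata4 and gata6, and that the rise is a secondary effect of prolonged treatment. I am fairly confident about that, though much less sure which secondary effect dominates. Hold off on the reporters and first reduce cdk9 independently, by partial genetic knockdown, confirming lower polymerase Ser2 phosphorylation. Measure both transcripts in stage-matched embryos before oedema appears, using a spike-in scaled to cell number. I expect them to fall or stay level, and only a rise there would justify looking for a repressive element.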